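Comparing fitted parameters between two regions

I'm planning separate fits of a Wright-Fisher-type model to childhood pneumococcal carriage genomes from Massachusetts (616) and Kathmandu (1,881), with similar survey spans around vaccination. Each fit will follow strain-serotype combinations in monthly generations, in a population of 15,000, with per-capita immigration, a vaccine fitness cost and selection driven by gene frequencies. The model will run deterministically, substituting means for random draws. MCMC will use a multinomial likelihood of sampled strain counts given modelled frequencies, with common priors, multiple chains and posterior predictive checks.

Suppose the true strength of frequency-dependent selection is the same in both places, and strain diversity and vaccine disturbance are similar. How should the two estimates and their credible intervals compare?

The shared population size of 15,000 might seem to distort the fits, since it matches neither region's carriage population. However, in a Wright-Fisher model its job is to set the strength of drift, and substituting means for random draws removes drift. Selection and vaccine cost act on relative fitness, and immigration is per capita, so population size cancels when counts become frequencies. Provided counts are not rounded, using 15 million would give the same trajectories. Nor does it enter the likelihood, whose precision comes from the genomes sampled.

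Substituting means has a second effect, because all scatter is then attributed to multinomial sampling. Real drift or clustered transmission could make the intervals too narrow, especially in the larger survey. This matters when the extra variance approaches the sampling variance, which for a few hundred genomes per survey would roughly require an effective population in the low tens of thousands or less over several years. Immigration and stabilising selection damp such fluctuations, and the predictive checks should expose substantial excess scatter. It could affect coverage, but gives no reason to expect a consistent regional difference in selection.

The two estimates should therefore agree within their uncertainty, with overlapping intervals and greater precision in Kathmandu. Widths scale roughly with the inverse square root of sample size, so the Massachusetts interval should be about √(1,881/616), or 1.75, times as wide. That ratio is approximate, and will shift with sample timing, parameter correlations and the influence of the priors.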